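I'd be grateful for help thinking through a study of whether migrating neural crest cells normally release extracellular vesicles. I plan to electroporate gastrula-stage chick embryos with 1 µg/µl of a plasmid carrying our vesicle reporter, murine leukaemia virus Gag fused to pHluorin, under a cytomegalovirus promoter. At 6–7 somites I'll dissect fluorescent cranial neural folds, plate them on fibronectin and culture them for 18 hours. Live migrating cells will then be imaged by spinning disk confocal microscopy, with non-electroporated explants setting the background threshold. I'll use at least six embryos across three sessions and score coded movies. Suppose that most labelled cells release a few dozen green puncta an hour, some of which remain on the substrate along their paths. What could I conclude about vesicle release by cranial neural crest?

The difficulty lies in the reporter. Retroviral Gag assembles at the plasma membrane, recruits the cell's ESCRT machinery and buds off in membrane-wrapped particles, without needing any other viral protein. Expressed from a strong promoter, it makes many kinds of cell release vesicles that they would not otherwise have made. Those particles would carry pHluorin, fluoresce at the neutral pH of the medium and could stick to fibronectin behind a moving cell. A few dozen puncta an hour is well within what the reporter alone could plausibly produce.

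Your non-electroporated explants define autofluorescence, but they lack both the label and the budding stimulus, so they can't distinguish native vesicles from induced ones. Replication and coded scoring won't separate them either.

To ask about normal release, use a label that doesn't itself drive budding, such as a modestly expressed membrane-anchored fluorescent protein, with low-level CD63-pHluorin to reveal exosome secretion. Then confirm the result in non-electroporated explants, by electron microscopy or by staining for endogenous vesicle markers in the trails and conditioned medium, with a medium-only control.

From the experiment as planned, you could conclude that cultured cranial neural crest cells expressing Gag shed Gag-containing particles as they migrate. You could not conclude that they normally release vesicles, or estimate a natural rate or pattern of release.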